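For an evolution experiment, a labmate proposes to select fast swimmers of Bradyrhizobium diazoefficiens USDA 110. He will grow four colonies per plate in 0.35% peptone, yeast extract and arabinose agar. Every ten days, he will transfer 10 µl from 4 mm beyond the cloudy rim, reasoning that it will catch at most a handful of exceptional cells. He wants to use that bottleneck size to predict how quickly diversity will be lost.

His bottleneck estimate is far too small. Clear agar at that position holds about 10⁷ CFU/ml, so 10 µl transfers roughly 100,000 viable cells. They probably arrive by swimming, but their position alone does not establish that they are exceptional.

Before fixing the transfer point, he should plate dilutions of agar taken about 16, 8, 4 and 2 mm out, in that order with clean tips, and compare them with an uninoculated plate. He should then choose the distance from those counts and use measured CFU/ml multiplied by 0.01 ml as the bottleneck in his prediction.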